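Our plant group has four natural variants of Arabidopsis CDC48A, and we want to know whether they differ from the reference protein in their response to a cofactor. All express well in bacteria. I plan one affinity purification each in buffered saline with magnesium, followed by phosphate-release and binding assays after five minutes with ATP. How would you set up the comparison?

Make two preparations of each protein, reference included, from cells divided before lysis. Keep 1 mM ADP in all buffers for one and omit it from the other. Nucleotide during purification can change whether a variant looks normal or defective, even when yields are good, and five minutes with ATP may leave that difference intact.

Assay equal Bradford-measured amounts at matched final ADP, judging variants against the corresponding reference. Trust differences found both ways most, and report the rest as preparation-dependent. This behaviour is documented for one ATPase, so try one variant and the reference first.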